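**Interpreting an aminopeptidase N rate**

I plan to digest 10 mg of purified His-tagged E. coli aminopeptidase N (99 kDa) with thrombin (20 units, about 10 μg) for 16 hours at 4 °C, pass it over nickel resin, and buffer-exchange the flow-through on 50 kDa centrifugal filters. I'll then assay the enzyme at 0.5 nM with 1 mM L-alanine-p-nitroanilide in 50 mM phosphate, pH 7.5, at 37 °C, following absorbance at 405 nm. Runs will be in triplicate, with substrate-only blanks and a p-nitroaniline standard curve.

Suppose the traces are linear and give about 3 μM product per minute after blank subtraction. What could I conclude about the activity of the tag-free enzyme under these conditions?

Let's follow a PepN molecule. It first spends 16 cold hours with thrombin, at one part per thousand by mass. Could it be damaged? It is compactly folded and thrombin is selective, so we expect cleavage at the exposed linker and little else. The nickel resin then retains molecules that still carry tags.

Some thrombin may accompany it through the filtration. Even with complete carryover, we would have only about 1 pM in the assay, and thrombin prefers to cut after arginine within peptides. It cannot plausibly supply this rate on an alanine substrate with a free amino group.

Our molecule is finally diluted into warm phosphate, where it might lose zinc or stick to the cuvette. It has met no strong chelator, though, and its zinc is tightly held. Linear traces argue against ongoing inactivation, and ten minutes consumes only 3% of the substrate.

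Dividing 3 μM per minute by 0.0005 μM enzyme gives 6,000 per minute. We can conclude that the tag-free enzyme is highly active, turning over about 100 times per second, or roughly 60 μmol per minute per mg. That is its rate at 1 mM substrate under these conditions, and obtaining kcat would require a substrate series.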